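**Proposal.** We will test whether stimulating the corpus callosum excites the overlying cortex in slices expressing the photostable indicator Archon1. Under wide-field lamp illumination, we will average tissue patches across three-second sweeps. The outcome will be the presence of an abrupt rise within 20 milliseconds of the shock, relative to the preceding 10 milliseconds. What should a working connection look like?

**Review.** Pooled light invites confusion between reporter and surroundings. Through mouse skull, for instance, blood absorption can imitate neural activity. Such interference matters when it resembles or obscures the feature being scored. Lamp-lit Archon1 slices can fade several percent in three seconds despite the indicator's stability in laser-lit cells, probably through background bleaching, and this can mimic slow hyperpolarization.

Your recordings may well fade too, but your comparison spans only 30 milliseconds. That allows a decline of around a twentieth of a percent, which can neither create an abrupt rise nor conceal an ordinary one. Expect a sharp brightening of the order of 1 to 2%, and proceed with the prestimulus baseline as written.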